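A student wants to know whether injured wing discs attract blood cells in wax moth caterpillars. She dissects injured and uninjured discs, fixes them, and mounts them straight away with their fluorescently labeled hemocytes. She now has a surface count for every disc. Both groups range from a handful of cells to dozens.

Titrate the washing, starting near three or four gentle 10-minute washes. Each count equals surviving loose cells plus surviving tightly held cells. Without washing, the variable first term swamps the second. Rough washing drives both toward zero. Between these extremes, loose cells leave preferentially, so unequal retention is the signal.

Mount controls and a known recruiting condition after zero to five washes. Choose where controls become consistently low while positives retain cells, then use that protocol on fresh samples. This reasoning comes from flies, where labs' results are mixed, so confirm that separation in moths.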